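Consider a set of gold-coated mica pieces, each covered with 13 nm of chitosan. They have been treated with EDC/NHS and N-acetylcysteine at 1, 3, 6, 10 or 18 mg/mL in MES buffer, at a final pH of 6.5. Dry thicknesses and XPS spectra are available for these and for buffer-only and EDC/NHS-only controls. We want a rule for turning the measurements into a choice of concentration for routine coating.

The telling detail is that the reagent can bind the metal on which the polymer is merely adsorbed. Measured sulfur therefore has several sources:

S(total) = S(162) + S(164) + S(168–169).

Labeled by binding energy in eV, these are gold thiolate, thiol or disulfide, and oxidized sulfur or MES. If thiol replaces chitosan, the sum can grow without further grafting, so maximizing it can reward damage.

We need an independent measure of the film. For a uniform layer of thickness d, the gold signal at normal emission is approximately I = I₀ exp(−d/λ), where I₀ is the bare-gold signal and λ is a few nanometers. Modest thinning thus raises gold markedly, while early thiolate can remain below detection.

The rule follows. First reject films thinner than the buffer-only control, with rising gold corroborating detachment. Then reject any showing thiolate. Only for the rest can S(164) = S(total) × its area fraction reasonably track grafting. Choose the lowest concentration on that quantity's plateau, and verify persistence by soaking under use conditions.

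Displacement remains an inference. A thiol-only control helps test both that explanation and simple adsorption.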